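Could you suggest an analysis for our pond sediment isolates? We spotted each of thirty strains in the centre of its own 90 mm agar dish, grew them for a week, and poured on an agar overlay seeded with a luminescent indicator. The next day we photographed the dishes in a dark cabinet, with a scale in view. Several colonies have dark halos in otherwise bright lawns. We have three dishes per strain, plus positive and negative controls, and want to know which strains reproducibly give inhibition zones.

Measure the halos directly from your photographs, using the same rule for the edge on every dish.

1. Calibrate each image against its scale.
2. Average two perpendicular diameters for the dark zone, and do the same for the colony.
3. Calculate zone width as (zone diameter − colony diameter)/2.
4. Report each strain's mean and range, and shortlist those that exceed the negative control on all three dishes, provided the positive control worked.
5. Follow up the shortlist by testing extracts.

Your overlay suits this question. Agar overlays cause trouble when light from an entire microplate well is reduced to one value, because survivors beyond the reach of a poorly diffusing antibiotic can mask the dark centre. That design calls for adding the indicator in broth. Your camera records where the light comes from, so the surrounding glow is what makes each zone measurable, and there is no need to repeat the experiment.

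As with any diffusion assay, width depends on how well a compound travels, so avoid treating it as a potency ranking.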